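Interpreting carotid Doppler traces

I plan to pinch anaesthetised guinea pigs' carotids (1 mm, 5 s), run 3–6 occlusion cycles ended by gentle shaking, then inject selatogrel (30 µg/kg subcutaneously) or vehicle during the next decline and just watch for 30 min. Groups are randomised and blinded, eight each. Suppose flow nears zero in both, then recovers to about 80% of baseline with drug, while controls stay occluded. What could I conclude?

Let's follow the platelets from the pinch to the trace. They stick to the injured wall, recruit others and narrow the lumen until flow falls. Each shake sends most of that plug downstream, leaving a surface on which another grows.

Could the shaking have loosened the thrombus we later credit to the drug? The final plug forms after the last shake, and we never touch it. Any lingering weakness would have to reopen treated arteries while sparing identically handled controls. With randomised, blinded groups and controls that stay shut, handling is not a credible explanation.

Next, selatogrel is absorbed from under the skin and blocks P2Y12, whose continued ADP signalling helps hold young aggregates together. Flow nears zero in both groups, so the later recovery reflects reversal of an obstruction that had already formed.

Where does that material go, and what stays behind? It could leave as single platelets or as fragments, and our probe cannot tell which. Some probably remains on the wall, because an artery can carry near-normal flow through a substantial narrowing. Recovering 80% of flow therefore doesn't mean removing 80% of the thrombus.

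We can conclude that selatogrel, given during thrombus growth, reopens nearly occluded guinea pig carotids within 30 minutes without further mechanical help, most likely by destabilising fresh, platelet-rich thrombi. Claims about complete clearance or freedom from emboli would need imaging or histology, and older, fibrin-rich clots would need their own experiment.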